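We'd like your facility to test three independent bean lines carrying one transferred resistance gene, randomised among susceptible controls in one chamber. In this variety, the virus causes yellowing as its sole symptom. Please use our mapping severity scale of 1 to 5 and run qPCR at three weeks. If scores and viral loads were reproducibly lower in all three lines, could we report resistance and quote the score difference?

Uneven lighting might worry some, but randomisation prevents it from systematically favouring a line.

Reusing an overall score can understate a change when it includes something unresponsive, much as counting all the holes that cells digest in gelatin understates a surge in distant ones. With resistance genes, persistent curling can mask both relief from yellowing and a tenfold fall in virus.

That masking requires a second symptom, and your disease has only one. Your scale measures yellowing directly, with nothing to dilute it. We'll use it unchanged and compare each line with the controls. Given the result you describe, you could report resistance and quote the difference as it stands.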